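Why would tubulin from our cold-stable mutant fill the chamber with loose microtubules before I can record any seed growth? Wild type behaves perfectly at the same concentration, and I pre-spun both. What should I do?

My best bet is that the mutant nucleates spontaneously at a much lower concentration than wild type. Mutations that stabilize the lattice often lower the critical concentration too, so your usual working concentration may be far too high. Pre-spinning won't prevent new microtubules from forming as the mix warms.

I would try a half, a quarter and an eighth of your current concentration, keeping buffer, temperature and 1 mM GTP constant. Start with the lowest and watch each for 10 to 15 minutes, looking for a range where seeds extend but the background stays clear. Go well below the range where wild type grows if necessary.

There are two other possibilities worth checking:

- Cold-stable fragments or oligomers may be surviving your spin and acting as seeds. A benchtop spin can leave these behind, so use about 200,000 to 300,000 g for 10 minutes at 4 °C. Take only the upper supernatant and remeasure its concentration.
- The mutant may be assembling on ice after the spin. Dilute it promptly, make each mix fresh, and add the tubulin just before loading.

The quickest way to distinguish these is to load a seedless chamber and image it immediately, keeping it as cool as practical before warming. If it starts clear and then fills, spontaneous nucleation is likeliest. Filaments present from the outset suggest carryover, while numbers that rise with time spent on ice point to assembly in the tube. If a harder spin alone cures it, you were carrying over nuclei.

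If you can't find a clean concentration window, reduce any glycerol, PEG or methylcellulose and try 25 °C. It also helps to focus on the seeds and start recording before flowing in tubulin, so you catch the earliest growth.

Wild type may not grow at the concentrations that suit the mutant. In that case, measure growth rate at four or five concentrations for each, in the same buffer and at the same temperature, and compare the fitted slopes, which reflect the apparent on-rates. The intercepts are extrapolations, so treat them as rough.

If no concentration works for the pure mutant, a 1:1 blend with wild type may give measurable growth. Compare it with pure wild type at matched total concentrations, chosen so that the wild-type half is too dilute to grow alone. Run that half by itself to confirm that growth depends on the mutant. Report the rates as properties of the blend, since the effect need not scale linearly with mutant fraction.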